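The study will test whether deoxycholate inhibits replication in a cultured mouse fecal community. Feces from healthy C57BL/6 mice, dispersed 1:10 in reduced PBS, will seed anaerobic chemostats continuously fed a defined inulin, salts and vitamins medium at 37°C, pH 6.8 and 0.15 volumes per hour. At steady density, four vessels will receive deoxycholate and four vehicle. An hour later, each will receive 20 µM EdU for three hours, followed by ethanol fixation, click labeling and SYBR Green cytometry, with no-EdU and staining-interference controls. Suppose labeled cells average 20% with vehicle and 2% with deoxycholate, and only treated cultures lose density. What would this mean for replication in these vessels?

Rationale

A fall in EdU labeling could reflect less DNA synthesis or merely less access to the label, so the interpretation depends on whether deoxycholate could produce both observations while replication continued normally. Interference with click chemistry or SYBR staining is covered by the controls, assuming they are clean. Exhaustion of substrate is also an unlikely explanation, since the vessels are continuously fed and the vehicle cultures hold their density.

Competition from thymidine is a more specific possibility. The defined medium supplies none, but a detergent could release some by lysing cells. A billion cells per milliliter, each with a four-megabase genome, contain only about 3 µM thymidine in their DNA. Even extensive lysis and prompt degradation at that density would struggle to suppress labeling tenfold against 20 µM EdU.

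Bile acids can also induce efflux or disturb nucleoside transport. That could exaggerate the labeling difference, but would not by itself lower density. At steady state, net growth equals the dilution rate of 0.15 per hour, so a decline means that growth has slowed or cells are being destroyed. Complete arrest would remove about 45% of cells over four hours through washout alone. Preserving normal replication would require both a large uptake defect and separate cell loss, whereas inhibition explains the two findings together.

The remaining consideration is which organisms report. With a doubling time near 4.6 hours, more than 20% of cells probably synthesize DNA during the pulse, suggesting that some taxa salvage EdU poorly. Their response is unseen, and susceptible labelers could be either arrested or killed. This limits the claim about magnitude and mechanism, but either fate reduces the replication occurring in the vessel.

The result would therefore mean, with fairly high confidence, that deoxycholate inhibits replication in these cultures. The tenfold figure describes the EdU-positive fraction and should not be reported as a community-wide rate change. The design supports that conclusion as planned, without additional experiments.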